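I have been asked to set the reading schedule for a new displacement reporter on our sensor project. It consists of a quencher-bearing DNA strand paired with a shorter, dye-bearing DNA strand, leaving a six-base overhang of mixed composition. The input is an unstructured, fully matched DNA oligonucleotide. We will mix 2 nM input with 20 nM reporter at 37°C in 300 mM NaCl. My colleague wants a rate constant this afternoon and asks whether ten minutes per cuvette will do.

The trace arises as input binds the overhang, migrates through the duplex and frees the dye strand from its quencher. With reporter in excess, I should see a single exponential.

What could make this unexpectedly slow? If the overhang and the strand holding the dye strand were PNA, the input would have to break strong PNA–DNA pairs. I would then want ten overhang bases, expect at most about 10⁵ M⁻¹s⁻¹ and allow tens of minutes. But both reporter strands here are DNA, so the ordinary rules apply. Six bases should put us near the plateau of roughly 10⁶ M⁻¹s⁻¹, and I see no reason to redesign.

At reporter concentration R = 20 nM, the time to 90% signal is 2.3/(kR), or about two minutes. Ten minutes leaves room for a somewhat slower sequence.

I will mix quickly, read every five seconds and fit F(t) = F₀ + A[1 − exp(−k_obs·t)]. Dividing k_obs by R gives the rate constant. A run at 40 nM should double k_obs. I will tell my colleague to go ahead.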